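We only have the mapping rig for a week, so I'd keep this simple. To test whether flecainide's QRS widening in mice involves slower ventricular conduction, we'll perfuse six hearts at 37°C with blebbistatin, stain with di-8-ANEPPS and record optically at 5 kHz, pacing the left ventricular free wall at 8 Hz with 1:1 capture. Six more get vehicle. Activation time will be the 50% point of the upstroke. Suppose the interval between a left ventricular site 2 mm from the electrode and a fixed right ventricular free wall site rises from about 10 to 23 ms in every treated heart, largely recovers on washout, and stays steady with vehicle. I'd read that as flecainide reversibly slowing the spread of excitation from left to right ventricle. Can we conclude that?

The main question is whether anything other than slower spread could add 13 ms between these sites. Flecainide reduces excitability and can lengthen the delay from stimulus to capture, but that delay is common to both recording sites and subtracts out. A higher threshold could also shrink the directly excited region around the electrode. With the near site 2 mm away, this should mostly delay both sites together, and even an extra millimeter of travel would cost only about 2 to 3 ms.

The optical measurement might also behave differently under drug, since sodium channel block broadens the upstroke. However, the 50% point is fairly insensitive to broadening, and any shift shared by the two sites cancels. A residual difference could not plausibly account for 13 ms. Sampling every 0.2 ms is ample, and blebbistatin suppresses motion artifacts.

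Flecainide's action depends on rate, but pacing at 8 Hz with 1:1 capture holds that constant, and temperature is controlled. Rundown, dye toxicity and blebbistatin effects would also appear with vehicle and would not be expected to reverse on washout.

The wave could take a different route under drug, through local block or a changed Purkinje contribution. That would matter for a claim about conduction velocity in a particular tissue. The proposed reading is only that excitation takes longer to spread from left to right ventricle, which holds by either route. Nor does it claim that this delay explains all of the QRS widening in vivo.

A more than doubled interval in all six treated hearts, with recovery on washout and steady vehicle controls, would support the conclusion that flecainide reversibly slows left-to-right spread of excitation. The week on the rig should be used as planned.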